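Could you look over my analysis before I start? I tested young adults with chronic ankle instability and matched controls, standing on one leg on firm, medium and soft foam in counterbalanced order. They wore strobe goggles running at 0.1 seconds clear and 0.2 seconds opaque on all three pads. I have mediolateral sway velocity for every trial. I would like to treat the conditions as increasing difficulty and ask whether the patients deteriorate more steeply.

Yes, go ahead with the ordered analysis. Ranking becomes doubtful when conditions use different strobe levels, since lengthening the blackout both removes more vision and slows the flicker. Your goggles delivered 67% occlusion at about 3.3 Hz throughout. Only the foam changed, and softer foam generally does increase sway.

Fit velocity against pad, group and their interaction, with participant as a random effect. Use a firm-to-soft trend contrast, compare it between groups two-sided, and plot the means to confirm the rise. Report it as the effect of softness under that strobe setting.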